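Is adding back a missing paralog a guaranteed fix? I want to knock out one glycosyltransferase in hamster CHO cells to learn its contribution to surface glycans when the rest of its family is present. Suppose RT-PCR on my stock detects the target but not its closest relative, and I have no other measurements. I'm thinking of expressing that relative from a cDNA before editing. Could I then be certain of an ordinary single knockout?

A rushed analysis could credit one enzyme with a glycan pattern from cells that lack two. A missing family member is known in wild-type human cells, where HAP1 can lack FASTKD2, although labs differ in what they find. In your CHO stock it remains a risk to check.

And no, the cDNA is no guarantee. It's a sensible first attempt, but it may not give a normal protein level, and relatives may still rise or fall after editing.

Start by establishing that the paralog really is absent, since failed primers also give a blank. Repeat the RT-PCR and add immunoblots for the family, alongside hamster cells known to express each member. If the absence holds, introduce the cDNA and compare its protein level with that control.

After the knockout, blot the family and related machinery beside the cells you edited. Verify any change with a separate clone or rescue. Use the standard interpretation if the family started complete and everything but the target holds steady. If not, switch backgrounds or restrict your conclusion to the enzymes those cells express.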